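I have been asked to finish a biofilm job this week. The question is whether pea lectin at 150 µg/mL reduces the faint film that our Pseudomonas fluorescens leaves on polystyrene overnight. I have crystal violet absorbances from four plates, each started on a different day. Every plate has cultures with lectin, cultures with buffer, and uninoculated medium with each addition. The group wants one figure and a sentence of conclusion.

My first thought is to give each culture its matching blank. But that assumes the lectin holds as much dye with bacteria as without them. Protein can stain more in sterile medium than an entire treated culture does, so I could manufacture inhibition by subtraction.

I'll average replicate wells and plot all four groups raw. Then I'll subtract sterile medium plus buffer from both cultures and test D, lectin culture minus buffer culture, across the four days. The interference I, sterile lectin minus sterile buffer, gets its own panel. If sterile lectin clearly outstains the lectin culture, it cannot be that culture's background, and a lower reading would still not prove additivity.

If anywhere from none to all of the interference persists with cells, the effect lies between D − I and D, sampling error aside. A D near zero means no detectable change in staining, a clearly negative D cannot come from extra dye, and a positive D below I needs microscopy. With a film this faint, I must also confirm that buffer cultures clearly exceed their blank.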